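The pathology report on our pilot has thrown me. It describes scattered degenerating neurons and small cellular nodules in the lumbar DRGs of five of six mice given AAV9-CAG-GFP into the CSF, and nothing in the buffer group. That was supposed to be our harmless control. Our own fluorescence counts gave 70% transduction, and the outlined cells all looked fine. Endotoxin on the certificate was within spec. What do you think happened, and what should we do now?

This is most likely real DRG toxicity from GFP overexpression. AAV9 in CSF transduces sensory neurons heavily, CAG drives them hard, and GFP isn't inert. The nodules are probably Nageotte nodules, where satellite cells and macrophages replace dead neurons. Your counts could miss this because you outlined survivors, so 70% describes only what remained. It may also be slightly low if you outlined on NeuroTrace, since intensely green neurons can lose Nissl staining and get skipped.

An immune response to GFP or capsid may contribute. Vector impurities are less likely, although passing endotoxin doesn't exclude them.

I'd hold the main study and do the following:

1. Ask the pathologist for blinded severity grades, including dorsal roots, dorsal columns and sciatic nerve.
2. Overlay your outlines on unsaturated GFP images. Add any missed green neurons with a visible nucleus to both the positive and total counts, and report both percentages.
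3. Stain spare sections for ATF3, Iba1 and CD3 alongside GFP, and count neurons per area against buffer controls. ATF3 in the brightest cells supports overexpression, while abundant T cells suggest an immune component. Measure neurofilament light if you banked serum.
4. Recheck titre, purity and delivered dose.
5. Repeat with buffer, the current dose, threefold and tenfold lower doses, and a dose-matched AAV9 with a non-expressing genome. Keep the same endpoint and add sensory testing. Lesions with the non-expressing vector would implicate capsid, genome load or preparation.

Use the lowest dose that transduces adequately, or a weaker promoter if lesions persist. If DRGs aren't your target, miR-183 target sites can suppress expression there. Keep buffer and non-expressing vector as your main controls.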